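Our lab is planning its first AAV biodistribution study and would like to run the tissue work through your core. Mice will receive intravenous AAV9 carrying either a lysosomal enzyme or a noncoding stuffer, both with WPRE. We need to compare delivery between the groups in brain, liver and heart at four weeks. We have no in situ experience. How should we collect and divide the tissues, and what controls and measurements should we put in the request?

Make vector DNA by ddPCR your primary measure of delivery, and use in situ to show location. Even at identical delivery, the stuffer may give faint puncta while the enzyme transcript fills cells, probably because RNA without an open reading frame stays nuclear or decays faster.

1. Plan on six to eight mice per vector plus three vehicle controls. Balance the sexes, since sex affects liver transduction, and titer both vectors together by ddPCR.
2. Perfuse with cold PBS only. Collect vehicle animals first and liver last, with clean tools for each organ, because liver carryover can swamp other samples.
3. Split the brain sagittally, halve the ventricles transversely, and always sample the same liver lobe. Snap-freeze one portion of each as separate, anatomically matched pieces of about 20 mg for DNA, RNA and enzyme activity.
4. Fix the remainder, 3 to 4 mm thick, in 10% neutral buffered formalin for about 24 hours at room temperature, then transfer to 70% ethanol for paraffin embedding.
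5. Request WPRE ddPCR against a reference such as Tfrc, reported as vector genomes per diploid genome. Measure expression separately by enzyme activity and RT-qPCR with no-RT controls.
6. Request WPRE RNAscope on 5 µm sections, with Ppib positive and dapB negative probes, vehicle tissue and an RNase-treated section. Have it scored by the territory containing labeled cells rather than intensity or positive-pixel area. A sense probe detects vector DNA if you need to compare delivery by cell type.

Pilot the staining on one mouse per group, since each organ may need different pretreatment. Use those slides to check the stuffer's pattern in each organ and set a threshold that catches isolated puncta above vehicle background.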